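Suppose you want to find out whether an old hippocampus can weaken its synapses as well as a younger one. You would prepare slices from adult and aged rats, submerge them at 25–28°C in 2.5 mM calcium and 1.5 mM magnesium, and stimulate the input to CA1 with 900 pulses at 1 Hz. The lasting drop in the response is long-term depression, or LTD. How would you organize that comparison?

Organize it around the hours since dissection. In Sprague-Dawley and Wistar slices, you get no LTD at one to three hours. At three to five, old slices manage about half the adult amount or less. At five to seven, both respond well and the difference mostly disappears. Average over the day and you bury that early deficit. So call dissection time zero, write down when each train begins, and match those times across ages. Record both ages at three to five and at five to seven hours, and report two separate comparisons.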